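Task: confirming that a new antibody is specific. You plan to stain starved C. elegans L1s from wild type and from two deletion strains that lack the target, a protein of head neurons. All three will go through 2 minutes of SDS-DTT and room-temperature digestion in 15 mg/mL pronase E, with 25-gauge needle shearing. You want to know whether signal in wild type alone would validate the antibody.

Stop each tube when its own larvae begin to break up. Check 1–2 µL under a dissecting microscope every few minutes, from before 7 minutes to around 30 if necessary. When fragments and single cells start to accumulate, add 900 µL of egg buffer per 100 µL of pronase.

Reusing the wild-type time risks a blank mutant that the antibody never entered. Strains are thought to differ in digestion speed, on anecdotal grounds only. Pilot all three blind on two days, with duplicate pellets of equal age and size, no larger than 40 µL. Switch to a common time with spot checks only if they agree.

If a mutant is blank, look for internal staining with a control antibody. Also confirm that the neurons are present, because heads occasionally lose cells.

If a strain repeatedly resists half an hour of digestion, a failure known in only one strain, try an independently constructed one, although that remedy is unproven.

Count a blank mutant as evidence of specificity only when the control stains and the neurons remain.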